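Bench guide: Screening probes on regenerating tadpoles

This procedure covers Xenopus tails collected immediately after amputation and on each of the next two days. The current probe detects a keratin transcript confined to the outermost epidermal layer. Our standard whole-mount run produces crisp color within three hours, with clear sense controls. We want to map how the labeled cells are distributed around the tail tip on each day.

1. Check where the target lies before choosing conditions. A notochord target can seem to disappear when wound epithelium seals the cut and restricts reagent entry. This keratin is in the outermost cells, which contact the solutions on all three days, so the standard protocol is appropriate.
2. Fix and process the groups in parallel, keeping your usual brief proteinase K treatment. Longer digestion could strip away the layer you need to score.
3. Hybridize and wash as normal, including a sense control for each day to reveal nonspecific color.
4. Develop in BM Purple until the pattern is distinct, which takes about three hours with this probe, and stop the groups together. A full day of development would risk saturation and blur the boundaries of the pattern.
5. Photograph several tails per day in the same orientation and lighting, confirming that their epidermis is intact so that torn patches are not scored as negative.
6. Map labeled cells relative to the amputation plane. Report reproducible differences as changes in the epidermal expression pattern.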